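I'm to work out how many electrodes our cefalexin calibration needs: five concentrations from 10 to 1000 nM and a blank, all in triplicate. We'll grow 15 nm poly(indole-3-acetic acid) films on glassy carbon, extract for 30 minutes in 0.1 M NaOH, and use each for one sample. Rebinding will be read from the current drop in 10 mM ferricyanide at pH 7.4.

Carryover is the obvious worry, but no film meets a second sample.

More interesting is that I'm inferring a change from an output that might be at its ceiling, where large losses barely register. Harsh chemical stress hides the slower stress granule assembly of receptor-depleted cancer cells, probably by overriding the receptor's contribution. My equivalent would be a probe that the extracted film hardly obstructs. Ferrocenedimethanol is one: it misses rebinding, and extra replicates wouldn't restore the signal.

But we're using ferricyanide, which this anionic film still hinders after this extraction. Binding can therefore lower the current, and ordinary replication will do.

Six levels in triplicate make 18 imprinted electrodes, and the customary non-imprinted set brings that to 36. I'll prepare those, incubate each for about 30 minutes, and plot fractional current loss against log concentration.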